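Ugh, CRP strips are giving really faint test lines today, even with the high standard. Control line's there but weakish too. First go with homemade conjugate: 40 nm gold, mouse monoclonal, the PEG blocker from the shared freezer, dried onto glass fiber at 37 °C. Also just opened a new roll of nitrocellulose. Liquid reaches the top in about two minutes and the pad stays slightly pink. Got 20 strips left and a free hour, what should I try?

My best bet is the homemade conjugate, since both lines are weak. It may have suffered during drying or be releasing poorly, or it may have had little active antibody to begin with. The new membrane comes next. Check the blocker's label first, because thiol-PEG can displace adsorbed antibody, especially in excess overnight. That doesn't happen in every preparation, so if yours is a thiol, check by comparing PEG-blocked and BSA-blocked aliquots, both run wet.

Spend about eight strips on four conditions in duplicate: the current setup, leftover undried conjugate at the same gold amount with the dried pad replaced by a blank one, a known good conjugate run the same way if you have one, and the current setup with the high standard diluted 1:100. Use a midrange standard for the first three. The dilution matters because CRP assays hook easily, although that wouldn't readily explain faint lines at every concentration.

If the liquid conjugate works, drying or release is the problem. Dry the next lot with 5 to 10% sucrose or trehalose, on glass fiber pretreated with about 0.5% BSA and 0.1% Tween 20. For today, try a chase of buffer with 0.1 to 0.5% Tween, or just run the conjugate wet.

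If only the known good conjugate works, remake yours. Start around pH 8 to 9 with roughly 10 µg antibody per mL of OD 1 gold, and block with 1% BSA. If you need thiol-PEG, anchor the antibody through a sulfur-terminated PEG linker first. Titrate pH and antibody on small aliquots, picking the lowest dose that stays red after adding NaCl to 1%. If dilution strengthens the test line, you have a hook effect and need more dilute samples.

If even good conjugate is weak, suspect the membrane or striping. Two minutes is ordinary for about 4 cm, but says nothing about protein binding. Spot capture antibody and control antibody at 1 mg/mL on the new roll and any old offcut, dry for 20 minutes at 37 °C, and run both. Start those drying first, especially if you have no reference conjugate, and photograph everything at ten minutes for a fair comparison.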